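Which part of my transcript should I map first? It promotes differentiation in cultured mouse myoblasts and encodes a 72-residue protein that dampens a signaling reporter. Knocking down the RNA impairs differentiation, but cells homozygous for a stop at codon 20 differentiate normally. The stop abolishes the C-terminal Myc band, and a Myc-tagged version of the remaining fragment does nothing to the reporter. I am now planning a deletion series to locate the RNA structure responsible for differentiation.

**Best answer:** Hold off on mapping, because your plan assumes that the stop eliminated the protein's function. Those cells can still make a 19-residue peptide. If it works, that would explain why knockdown matters and the stop does not, without any functional RNA structure.

Your blot cannot detect that peptide. Your fusion adds about half again to its length, which could spoil folding, binding or localization even if the fusion accumulates well. The deciding experiment compares the untagged allele with one that makes no peptide.

1. Write down all possible products, including residues 1 to 19 and anything initiated at later in-frame starts.
2. Make a null that produces none of them. Use a stop at codon 2, disabling downstream starts as needed, or remove every in-frame start. Losing just the first can leave a shorter protein. A deletion is unsuitable here because it also removes the RNA you care about.
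3. Run the reporter with wild type, the exact untagged codon 20 allele, the null and empty vector together, ideally in cells lacking the endogenous product. Keep the transcripts as similar as possible.
4. Compute retained activity from normalized signals as (null − mutant)/(null − wild type). Around zero supports loss, and around one or higher indicates retention.
5. Use the Myc fragment in later work only if it matches its untagged counterpart. Moving or swapping the tag does not settle this.
6. Test differentiation in null cells. If only they fail, check for rescue by the untagged peptide. If they differentiate normally, the protein is dispensable in this assay and RNA mapping becomes reasonable.

Evidence for this trap is narrow, and its frequency is unknown, but step 3 checks your own case. Meanwhile, report that truncation caused no detectable defect and that the protein's role remains open.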